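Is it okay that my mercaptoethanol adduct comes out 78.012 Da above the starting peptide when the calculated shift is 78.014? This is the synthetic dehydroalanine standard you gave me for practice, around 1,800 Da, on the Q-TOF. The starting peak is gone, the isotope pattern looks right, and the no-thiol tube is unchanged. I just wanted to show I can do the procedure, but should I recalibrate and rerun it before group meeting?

Yes, that is fine, and there is no need to recalibrate or rerun it. You are 0.002 Da from the calculated shift, which is about 1 ppm on a peptide of this size and comfortably within the roughly 5 ppm expected of a Q-TOF. Dividing by 78 makes the error look larger, but the instrument measured two peptides near 1,800 and 1,878 Da, so those masses set the uncertainty.

Your other observations complete the demonstration. The starting peak has disappeared, the product has the right shift and isotope pattern for one addition, and the unchanged control shows that the reaction depends on the thiol.

For group meeting, put the no-thiol and treated spectra one above the other on the same axis, with an inset of the product's isotope pattern. Label the charge state and the calculated and observed monoisotopic masses, and note the thiol concentration, pH, temperature and time. You can report it as a single mercaptoethanol addition with no starting material detected.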